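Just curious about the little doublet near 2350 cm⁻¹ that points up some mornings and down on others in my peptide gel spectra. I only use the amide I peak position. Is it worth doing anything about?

No, it's harmless for your purposes. That doublet is atmospheric CO₂, and it lies well clear of amide I. In absorbance, it points up when there is more CO₂ in the beam than during the background scan, and down when there is less. For tidier spectra, take a fresh background and wait the same time after closing the lid.

The same changes in air can affect water vapour, which does overlap amide I. Glance between 1750 and 1900 cm⁻¹ for fine, sharp lines. If you see them, purge longer or subtract a vapour spectrum before picking peaks, especially if you use second derivatives. If that region is smooth, carry on as you are.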